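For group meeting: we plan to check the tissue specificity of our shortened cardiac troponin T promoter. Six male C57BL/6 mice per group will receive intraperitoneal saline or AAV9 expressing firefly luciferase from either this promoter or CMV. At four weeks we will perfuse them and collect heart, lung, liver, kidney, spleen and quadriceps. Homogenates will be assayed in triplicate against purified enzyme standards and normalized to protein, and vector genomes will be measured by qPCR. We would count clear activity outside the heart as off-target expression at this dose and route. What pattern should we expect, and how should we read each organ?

We should expect CMV to give strong activity in heart, substantial activity in liver and quadriceps, and less elsewhere, while troponin T should favor the heart heavily. Liver may carry tens of times more genomes per cell than heart, though, so even 1% leak per genome could produce a sizable signal. That would be real off-target expression, and our qPCR will put it in proportion. Quadriceps activity would suggest that the shortened promoter has some activity in skeletal muscle. Kidney and spleen should sit near saline, although silence there says little about the promoter if CMV is silent too.

Could anything make a faithful promoter look leaky? Blood is unlikely to, since luciferase is intracellular and we perfuse. A misplaced injection would lower the signal and show up as low genome counts throughout that mouse.

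Lung is different, because in mice, sleeves of true cardiomyocytes follow the pulmonary veins well into the lobes. AAV9 could transduce them, and a perfectly specific promoter should be active there. If they contribute even 0.1 to 1% of lung protein, lung could read at a similar fraction of heart. That fraction is a guess, but with heart perhaps ten thousand times above background, it would put lung ten to a hundred times above saline. Neither bulk qPCR nor trimming the hilum would settle where that signal came from.

So we will go ahead, but fix one lung lobe per mouse before homogenizing the rest. If lung is positive, we will stain that lobe for luciferase and cardiac troponin I. Signal confined to troponin-positive vein walls will count as correct cardiomyocyte expression outside the heart, while alveolar or airway signal will count as leak. For liver, quadriceps, kidney and spleen, our original rule stands.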